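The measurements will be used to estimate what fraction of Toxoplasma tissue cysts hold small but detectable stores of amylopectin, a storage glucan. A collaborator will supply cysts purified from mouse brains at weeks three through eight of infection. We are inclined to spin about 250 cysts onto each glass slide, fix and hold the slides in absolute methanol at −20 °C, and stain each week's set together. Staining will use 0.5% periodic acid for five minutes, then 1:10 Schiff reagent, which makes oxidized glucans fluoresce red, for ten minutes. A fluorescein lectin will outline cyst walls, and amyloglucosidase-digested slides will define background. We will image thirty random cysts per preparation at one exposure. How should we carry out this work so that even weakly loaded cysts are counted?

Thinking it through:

A weakly loaded cyst counts only if its signal clears the digested background. Periodic acid also oxidizes sugars in the cyst wall, but the lectin lets us exclude that rim, and other glycoconjugates should largely remain in the digested slides and so be accounted for. Sampling thirty cysts gives an uncertainty of up to about eighteen percentage points per preparation, which limits weekly comparisons but does not selectively miss faint cysts.

Fixation could miss them, though. Amylopectin is essentially insoluble in cold absolute methanol, so simple dissolution during storage is unlikely. However, methanol strips membranes and precipitates proteins without crosslinking them. When the slides return to water for oxidation, staining and washing, small granules and short glucan chains may have little to hold them in place. A heavily loaded cyst could lose some material and remain bright, whereas a lightly loaded one could fall to background. Our digested slides would not reveal this, because a cyst emptied by washing looks like one emptied by enzyme. Bright cysts would meanwhile reassure us that the stain had worked.

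The digested slides also undergo a warm aqueous incubation. If the test slides skip it, any extra leaching of other reactive material lowers the background for reasons unrelated to the enzyme, and empty cysts could appear weakly positive. A small offset matters here because the cysts we care about sit just above the threshold.

Loss of small stores after methanol fixation is the main risk, plausible enough to act on although its size is uncertain. We should fix in buffered paraformaldehyde, whose crosslinked protein mesh should retain glucan better, and split the first preparation to compare it with methanol before committing the series. Each fixative needs its own digested background, since residual aldehydes can react with Schiff reagent. We should also give the test slides the same incubation in enzyme-free buffer. With staining and exposure held constant as planned, a faint interior signal can then reasonably be counted as a small store.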